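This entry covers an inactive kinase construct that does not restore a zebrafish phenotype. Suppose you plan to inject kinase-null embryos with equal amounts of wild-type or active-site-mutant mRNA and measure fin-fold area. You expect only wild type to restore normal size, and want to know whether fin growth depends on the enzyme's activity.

Such a result can arise because catalysis is needed, because too little mutant protein accumulates, or because the substitution disables another function. Equal mRNA doses do not separate these causes. Inactive mutants of mammalian PKCα are known to differ in cellular regulation, although the picture varies between labs. For a fish kinase, that is grounds for checking your own constructs.

Make a second substitution and confirm that both abolish activity. Histidine at the catalytic aspartate is the best bet in PKCα, but needs validating elsewhere. Inject null siblings with control, wild-type or either mutant mRNA. Adjust doses until immunoblots show comparable protein near normal embryonic levels. Compare the proteins' phosphorylation, turnover and detergent solubility, and rely most on the mutant handled like wild type. Then score the fins.

Normal fins with either mutant indicate that catalysis is dispensable in this assay. Oversized fins warn of a possible gain of function. When both mutants fail, test ATP binding and follow with acute inhibition. Withhold the label "activity-dependent" while it rests on one construct.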